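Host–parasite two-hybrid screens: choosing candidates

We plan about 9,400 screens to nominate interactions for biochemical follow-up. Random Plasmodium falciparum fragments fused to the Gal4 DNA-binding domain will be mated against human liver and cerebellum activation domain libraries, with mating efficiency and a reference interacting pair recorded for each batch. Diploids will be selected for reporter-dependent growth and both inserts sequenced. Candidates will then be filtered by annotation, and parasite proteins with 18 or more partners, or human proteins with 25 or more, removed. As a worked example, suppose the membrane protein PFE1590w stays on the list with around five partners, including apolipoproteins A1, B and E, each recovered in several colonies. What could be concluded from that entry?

The first thing I'd ask is whether either fusion turns on the reporter regardless of its partner. A self-activating PFE1590w bait would collect a large, miscellaneous set of preys, and an indiscriminate apolipoprotein prey would recur with many baits across 9,400 screens. Your cutoffs remove exactly those patterns. About five partners, three of them functionally related and each recovered repeatedly, fits general self-activation poorly.

A narrower concern is that apolipoprotein transcripts are abundant in liver and their products share amphipathic, lipid-binding segments, so a hydrophobic bait could favour them as a class. Abundance alone should make them appear with many other baits too, which the filter argues against. Recognition of a shared surface remains possible, but that would still be binding, and its relevance is what your follow-up will test.

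You can conclude that a PFE1590w fragment gives a repeated, apparently selective two-hybrid signal with ApoA1, ApoB and ApoE, making it a good candidate for biochemical work. Distinct overlapping inserts would strengthen the case, since identical ones may be siblings. The entry doesn't establish affinity or binding during infection. I'd retest the pairs in fresh yeast alongside empty vectors, then assay the purified fragment against the apolipoproteins, including their lipidated forms.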